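Disabling a protein often leaves some of its activity behind, and a strong stimulus can make that remnant count.

Take a plant hormone receptor that has been engineered to answer to a new chemical. At high doses it still responds weakly to the original hormone, probably because its pocket retains some affinity. Use the natural and engineered receptors as separate switches, and the hormone trips both.

Or take mouse fibroblasts in which the viral protein large T restrains p53, a regulator of the damage response. People treat them as lacking p53. Yet severe, lasting DNA damage still induces its target genes, probably by activating enough of it. In both examples the protein remains present, and its silence is an assumption.

Here is a problem for you.

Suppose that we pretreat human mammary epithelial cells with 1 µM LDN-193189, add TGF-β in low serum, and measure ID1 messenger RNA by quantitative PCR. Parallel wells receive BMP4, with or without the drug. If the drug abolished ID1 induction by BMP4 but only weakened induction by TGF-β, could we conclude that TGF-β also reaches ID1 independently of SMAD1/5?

That inference equates an inhibited pathway with an absent one. Wherever a remnant can still drive the output, the equation invents independence. Our inhibited receptor, ACVR1, is still there, like the restrained p53, and we could be crediting a new pathway with the old one's work.

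So we could not conclude it. The BMP4 wells show only that the drug is active. This dose abolishes SMAD1/5 phosphorylation by BMP4 but leaves part of the TGF-β signal, possibly because inhibited ACVR1 still holds SMAD1/5 where TGFBR1 can phosphorylate it.

The remedy is something the analogies couldn't tell you. Keep the LDN-193189 and add 0.125–0.25 µM SB-431542, a TGFBR1 inhibitor. At one hour, confirm that phospho-SMAD1/5 is at baseline and phospho-SMAD2 largely preserved. Then measure ID1 again. Its induction should fall sharply, while that of the SMAD3 target JUNB persists.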